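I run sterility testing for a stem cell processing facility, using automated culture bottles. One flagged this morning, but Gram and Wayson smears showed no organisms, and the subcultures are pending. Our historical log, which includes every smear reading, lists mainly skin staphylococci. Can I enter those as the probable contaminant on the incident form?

Not from frequency alone. Staphylococci are seldom overlooked twice, so rarer organisms that evade smears can outnumber them in bottles like yours. For each group in your log, multiply its prevalence by the fraction missed on Gram, then by the fraction of those also missed on Wayson. Rescale the products to total one. In adult blood cultures, expect roughly half of such isolates to be yeasts, mainly Candida albicans. That estimate may not transfer to cell products, so check your records, write "identity pending, yeast not excluded", and watch the plates.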